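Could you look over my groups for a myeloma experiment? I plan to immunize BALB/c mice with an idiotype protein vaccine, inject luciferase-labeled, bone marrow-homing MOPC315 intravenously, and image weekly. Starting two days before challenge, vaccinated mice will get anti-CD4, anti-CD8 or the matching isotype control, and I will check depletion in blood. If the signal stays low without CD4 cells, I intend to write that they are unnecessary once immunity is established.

A low signal would not justify that sentence. Anti-CD4 appears to reduce growth of this very line in vaccinated BALB/c mice. If it takes away protective cells while also holding back the myeloma, your images could look unchanged. Your isotype does not bind CD4, and your blood stain shows only that the cells are gone, so neither would warn you.

Add unvaccinated groups for each depleting antibody and its isotype. Challenge them alongside the vaccinated mice, with identical dosing and imaging days. Slower growth under a depleting antibody reveals an effect that could hide lost protection. Matching curves would still leave room for an effect that needs vaccination, such as releasing vaccine-induced cells from regulatory T cells.

If anti-CD4 does slow growth, try isolating T cells from vaccinated donors, sorting CD4 cells out of one portion, and giving each portion to separate naive mice before challenge. Pilot this in a few animals, as it may not work in your model.

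Read a clear loss of protection normally, as with CD8 depletion in this model. If the signal stays low, write that the CD4 contribution is undetermined until you have excluded an offsetting effect.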